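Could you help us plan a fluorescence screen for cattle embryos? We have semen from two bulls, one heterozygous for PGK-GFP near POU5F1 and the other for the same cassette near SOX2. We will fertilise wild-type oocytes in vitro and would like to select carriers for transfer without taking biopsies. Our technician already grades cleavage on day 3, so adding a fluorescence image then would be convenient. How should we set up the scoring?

An embryo with a paternal reporter glows only after it transcribes the cassette and accumulates enough mature protein. Even with PGK, that can depend on the host gene. In mice, signal rises around the 8-cell stage at Pou5f1 but only in blastocysts at Sox2. A single day 3 screen could therefore discard many carriers.

1. Look up when each gene becomes strongly transcribed in bovine embryos, ignoring maternal RNA and trace expression. Use those stages as provisional onsets. Cattle activate their genome later than mice, so do not borrow the mouse schedule.
2. Predict each bull's visible fraction as p = 0.5 × d, where d is the fraction of carriers detectable. Start with d near zero before that locus's onset and near one afterwards.
3. Image individually tracked embryos daily beside noncarriers, then genotype them to measure d. This matters because the mouse evidence is qualitative, covers two loci and may not extend to cattle.
4. Screen each line at its earliest cleanly separated stage, checking that about half are positive.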